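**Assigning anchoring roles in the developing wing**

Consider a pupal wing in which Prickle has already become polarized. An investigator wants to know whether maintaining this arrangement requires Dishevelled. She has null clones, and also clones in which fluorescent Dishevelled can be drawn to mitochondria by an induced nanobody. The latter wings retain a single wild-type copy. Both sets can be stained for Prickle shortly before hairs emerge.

Most investigators would inspect the null first, see junctional Prickle, and expect still less effect where wild-type protein remains. Yet sudden capture of the fluorescent pool can disrupt complexes dominantly, producing release that the null lacks. Because that release may last under an hour, collect wings directly after induction and at hourly intervals. Because it can extend into distal, untargeted cells, plot cytoplasmic Prickle against distance on each side of the clone and use the baseline as reference. Whether two wild-type copies protect better is unsettled, so test both doses.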